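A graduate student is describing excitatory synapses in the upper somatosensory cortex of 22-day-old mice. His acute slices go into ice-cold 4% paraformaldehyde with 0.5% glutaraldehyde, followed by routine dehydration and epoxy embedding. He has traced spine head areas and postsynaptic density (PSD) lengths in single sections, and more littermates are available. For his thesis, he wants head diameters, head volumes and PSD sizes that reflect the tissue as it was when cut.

Begin with what happens before imaging. Fixation and dehydration can contract the head while the PSD stays the same size, plausibly because its scaffold is stiffer than cytoplasm. There are thus two unknowns, and measuring overall slice shrinkage cannot supply both.

Suppose every head dimension is divided by S. A section through that head has its area divided by S², and the volume is divided by S³. No spine can be prepared both ways, so S must come from distributions.

1. Divide each littermate's tissue between the existing protocol and high-pressure freezing with freeze-substitution. Freeze within minutes of dissection, and keep layer, resin and section orientation alike.

2. Select roughly 300 random head profiles per preparation. Require a PSD, a facing bouton filled with vesicles and no mitochondria. Record head area and PSD length along its curve.

3. Multiply the fixed areas by a trial value k, bin both samples identically and calculate χ² between them. Vary k until χ² is smallest.

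4. Since k estimates S², multiply head diameters by √k, head areas by k and head volumes by k^1.5.

5. Compare the two sets of PSD lengths without using k. If they agree, apply no PSD correction.

6. Confirm that the scaled head distribution matches the frozen one in both tails as well as the center. A mismatch means one factor will not do. Repeat the fit for each mouse to judge consistency.

Until then, he can adopt k ≈ 1.49, using 1.22 for head diameter and 1.81 for head volume, with 1 for PSDs. Keeping the structures apart matters most: raw volumes may be almost half too low, whereas a common factor would add about 50% to PSD areas.

Support for these defaults is narrow and results differ elsewhere, so his own fit should replace them. The head factor does not extend to necks. Even frozen slices only approximate living brain, since slicing can cause swelling.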